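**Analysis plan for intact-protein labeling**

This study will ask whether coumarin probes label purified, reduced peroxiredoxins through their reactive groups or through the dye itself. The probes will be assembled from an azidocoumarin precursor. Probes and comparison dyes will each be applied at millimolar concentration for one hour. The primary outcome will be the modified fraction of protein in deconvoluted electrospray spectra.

These spectra arise from every reaction in the tube, intended or otherwise. Without copper or alkyne, an hour in millimolar azidocoumarin modifies at least one reduced bacterial peroxiredoxin, so using the precursor to define background could wrongly implicate the dye. For all samples containing an aryl azide, we will extend deconvolution below the parent and integrate two additional signals. These are reagent mass minus 28.01 Da, attributed to addition with N₂ release, and −32.06 Da, attributed to sulfur loss. We will report both separately and estimate dye background from the azide-free analogue.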